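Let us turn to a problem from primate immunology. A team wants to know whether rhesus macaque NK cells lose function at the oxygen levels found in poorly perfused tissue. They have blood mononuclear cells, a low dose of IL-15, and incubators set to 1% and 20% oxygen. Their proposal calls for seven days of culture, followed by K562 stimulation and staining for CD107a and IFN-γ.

Ask what the control does all week. In human PBMCs, well-oxygenated NK cells divide and lose cytokine output, which apparently explains why hypoxia lowers IFN-γ on day 3 yet seems to raise it on day 7. Degranulation evens out, although killing stays poor. So keep the mononuclear cells unsorted, stain on day 3, and judge late function by target death. We cannot assume that macaques follow the human schedule. Try both days in a few animals with a division dye, and plot each oxygen condition separately to see which one moves.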